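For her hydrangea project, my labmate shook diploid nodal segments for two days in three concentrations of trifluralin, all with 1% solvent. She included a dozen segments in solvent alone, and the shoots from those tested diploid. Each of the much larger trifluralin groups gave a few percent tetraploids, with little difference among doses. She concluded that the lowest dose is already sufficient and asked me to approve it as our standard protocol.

I could not approve it, because these data do not yet show that any dose worked. Nodes agitated in liquid with solvent sometimes produce doubled or mixoploid axillary shoots without a drug. The rate is poorly known, but it could account for yields as low as hers.

Her clean control offers little reassurance. With zero polyploids among n shoots, the 95% upper bound is roughly 3/n, or about a quarter for a dozen. A flat dose response suggests saturation only when it lies well above the control.

I asked her to rerun the series with an equally large, identically handled solvent group, aiming for at least 60 surviving segments per group, and to test the stock for mixoploids. She should analyze one shoot per survivor by flow cytometry, keeping tetraploids apart from mixoploids and octoploids. She can then subtract control yield from each dose's yield, both per starting segment and per survivor, with confidence intervals and Fisher's exact test. We will adopt whichever treatment most clearly exceeds its control.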